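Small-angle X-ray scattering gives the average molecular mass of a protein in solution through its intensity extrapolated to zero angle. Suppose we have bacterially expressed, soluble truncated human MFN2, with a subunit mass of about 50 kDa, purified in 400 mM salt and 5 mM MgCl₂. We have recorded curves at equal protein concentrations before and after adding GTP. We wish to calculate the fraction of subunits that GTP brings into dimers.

The natural first move is to divide the two forward intensities and subtract one. To see what that assumes, let f be the fraction of subunits in dimers. At fixed mass concentration, I(0) is proportional to (1 − f)M + 2fM, so

R = I(0)after/I(0)before = (1 + f_after)/(1 + f_before).

Thus R − 1 equals f_after only when f_before is zero. But MFN2 has already met GTP inside E. coli. Its dimers survive hydrolysis and its GDP leaves slowly, so these buffers deliver occupied, mostly dimeric protein. R then approaches one, however well the protein assembles.

To lower f_before, we must encourage release while nucleotide can still be washed away. Magnesium generally stabilizes binding, so we omit it. Salt plausibly weakens the dimer's salt bridges, so we raise it. Only the combination has been shown to work.

The procedure follows, at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol up to the final column. Cells are lysed in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. Protein on Ni-NTA is washed in 20 mM HEPES, 1 M NaCl and 30 mM imidazole, then eluted by bringing imidazole to 300 mM. It is dialyzed overnight in 20 mM HEPES and 800 mM NaCl, with protease where the tag allows. Cleaved material is freed of protease, reapplied to Ni-NTA in dialysis buffer and recovered in wash buffer. Only gel filtration restores assay conditions of 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

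We test f_before by gel filtration with light scattering, expecting 50 kDa. Occupancy is a separate variable, tested on denatured protein by ion-pair reversed-phase HPLC at 254 nm. Once both pass, we incubate 50 µM protein with 500 µM GTP for two hours at room temperature. With matched blanks and no aggregation, R − 1 now estimates the dimer fraction.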